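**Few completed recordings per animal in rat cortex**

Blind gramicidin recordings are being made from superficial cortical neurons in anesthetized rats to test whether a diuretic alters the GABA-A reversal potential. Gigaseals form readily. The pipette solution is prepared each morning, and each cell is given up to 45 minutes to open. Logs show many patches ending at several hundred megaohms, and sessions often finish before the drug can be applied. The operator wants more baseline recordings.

**Likely cause:** Aging solution may be slowing perforation while long waits consume the session. In living mouse cortex, warm, freshly mixed gramicidin at 80 μg/mL opens usable patches within about 10 minutes. Patches whose series resistance (Rs) still exceeds 100 MΩ then reportedly stay unusable. Holding one for 45 minutes loses 35 minutes.

**Remedy:**

1. Mix immediately before use. Bring 141 mM KCl, 9 mM NaCl and 10 mM HEPES to 37 °C, and dilute 4 mg/mL gramicidin in DMSO into it to give 80 μg/mL. Back-fill after 40 seconds of vortexing and 20 seconds of sonication.
2. Start a clock when the seal forms, and log a −10 mV step once or twice a minute.
3. Divide 10 by the transient's peak in nA to get Rs in MΩ. Do this for both the raw peak and an exponential extrapolation to step onset, and take the mean.
4. Begin the baseline when Rs settles under 100 MΩ.
5. **Abandon any patch still over 100 MΩ at 10 minutes.** Gradual improvement does not earn a long reprieve.
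6. Run without online compensation, which can encourage rupture during large current swings. Apply Vm = Vcommand − 0.9 × I × Rs afterward.

**Verify integrity:** A rapid, twentyfold fall in Rs is normal. Rupture shows as an abrupt, persistent move of the GABA-A reversal toward 0 mV. An intact patch should show that move when you break in at the end.

**If the problem persists:** Remake the solution before allowing more time. The cutoff is one laboratory's working rule for mice, so check it in rats by graphing Rs against time, failures included. Cooler tissue, other cell types, less gramicidin or a gramicidin-free tip may need longer. If good patches only just qualify, watch a few slower ones, and relax the limit only if they deliver usable data.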